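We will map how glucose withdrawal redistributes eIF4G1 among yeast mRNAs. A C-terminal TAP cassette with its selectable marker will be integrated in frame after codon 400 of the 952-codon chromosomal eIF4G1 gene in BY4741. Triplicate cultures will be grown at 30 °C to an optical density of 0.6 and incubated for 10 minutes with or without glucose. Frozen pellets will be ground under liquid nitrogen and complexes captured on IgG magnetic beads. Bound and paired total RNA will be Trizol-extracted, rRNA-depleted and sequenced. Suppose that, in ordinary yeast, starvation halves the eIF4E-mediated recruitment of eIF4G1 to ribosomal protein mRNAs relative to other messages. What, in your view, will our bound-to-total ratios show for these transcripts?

My first thought is that C-terminal TAP tagging was designed for cassettes placed just before the stop codon, so that the captured protein keeps all its binding surfaces. Does this one? A cassette carrying its own stop codon, terminator and marker after codon 400 produces residues 1 to 400 fused to TAP. The remaining 552 residues are not made.

That fragment retains the N-terminal RNA-binding region and the Pab1-binding site. However, the eIF4E-binding domain spans roughly residues 390 to 490, with its essential motif near 450 to 460, so it is almost entirely lost, along with the eIF4A-binding domain and the downstream RNA-binding regions. I would normally expect a tag to perturb function only slightly, but this placement removes the very interaction being studied.

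Would anything warn me? Probably not, because eIF4G2 should keep the strain alive, and the fragment, if stable, can still capture mRNA directly or through Pab1. The libraries could look perfectly good. I also wonder whether it could report eIF4E-mediated recruitment indirectly by sharing messages with eIF4G2. That would require its own binding to track cap-complex occupancy almost proportionally, and I see little reason for poly(A)-associated or direct RNA binding to do so.

I therefore expect your ratios to miss the twofold eIF4E-mediated drop. Relative to other messages, ribosomal protein mRNAs will most likely have similar bound-to-total ratios with and without glucose. Any shift that does appear would reflect changes in Pab1 association, poly(A) tails or direct RNA binding in a strain lacking intact eIF4G1. I would move the tag to follow codon 952, then confirm a full-length product that co-purifies eIF4E before sequencing. That strain should show a relative fall approaching twofold, to the extent that recovery depends on eIF4E.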